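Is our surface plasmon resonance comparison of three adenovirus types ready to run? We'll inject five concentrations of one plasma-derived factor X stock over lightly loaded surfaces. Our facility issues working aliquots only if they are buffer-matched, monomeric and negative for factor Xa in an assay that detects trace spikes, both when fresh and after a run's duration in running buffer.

Relying on one stock can turn an unspecified property of that batch into an apparent biological finding. Alpha-1-antitrypsin products, for example, differ in an anti-inflammatory effect, probably because purification changes one sulfur group.

In your assay, the recognised hazard is active Xa, which skews readings for some adenovirus types only and normally calls for GGACK inhibition followed by dialysis. But the enzyme has to be there. Your release test measures its activity directly, detects traces, and covers the time the protein will spend in use. With material shown to be free of Xa, you can go ahead as written.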